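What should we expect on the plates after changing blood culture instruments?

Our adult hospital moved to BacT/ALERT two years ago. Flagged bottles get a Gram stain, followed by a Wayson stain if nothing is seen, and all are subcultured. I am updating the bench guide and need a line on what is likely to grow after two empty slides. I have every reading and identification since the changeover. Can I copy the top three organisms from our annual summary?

Best answer: That summary mostly describes organisms that people saw. On any instrument, a bottle reaches your category only by escaping two stains, and groups can differ enough in that respect to overturn the annual ranking. Staphylococci are common but rarely overlooked, whereas yeasts can slip past both slides.

Using the original readings, sort each group's isolates into seen on Gram (G), seen only on Wayson (W) and seen on neither (M). Leave out quality control bottles, and give Candida albicans its own row. W/(W+M) tells you how well the second stain rescues that group, and M/(G+W+M) tells you how often it escapes altogether. For the bench guide, rank the groups by their M divided by the total M.

As a provisional expectation, allow for about half of the growth being yeast, mainly C. albicans. That figure rests on limited experience with BACTEC bottles and may not transfer, so replace it with your own shares and their confidence intervals. The guide should also say that two empty slides do not exclude candidemia.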